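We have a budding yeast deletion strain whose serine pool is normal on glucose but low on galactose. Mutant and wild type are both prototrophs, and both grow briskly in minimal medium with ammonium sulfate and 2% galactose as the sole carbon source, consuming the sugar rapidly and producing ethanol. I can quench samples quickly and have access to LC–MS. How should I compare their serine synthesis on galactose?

Use [U-¹³C₆]galactose as your tracer and follow a short time course. Labeling the growth nutrient becomes a problem when it delivers little label to 3-phosphoglycerate, as can happen in mammalian cells living on galactose and glutamine. Those cultures can call for a brief pulse of labeled glucose. Your yeast ferment galactose rapidly as their only carbon source, so it already runs through 3-phosphoglycerate in quantity. Glucose would only disturb the state you want to measure.

Grow at least three cultures of each strain to mid-exponential phase. Collect the cells by rapid filtration and transfer them to identical, prewarmed medium containing labeled galactose. Quench samples at closely spaced times, beginning within the first minute and continuing until serine labeling levels off.

Correct for natural abundance and calculate the M+3 fractions of 3-phosphoglycerate, phosphoserine and serine. Check that the precursor labels comparably, then compare the product curves. Measure pool sizes as well, since a smaller serine pool labels faster at the same synthesis rate.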